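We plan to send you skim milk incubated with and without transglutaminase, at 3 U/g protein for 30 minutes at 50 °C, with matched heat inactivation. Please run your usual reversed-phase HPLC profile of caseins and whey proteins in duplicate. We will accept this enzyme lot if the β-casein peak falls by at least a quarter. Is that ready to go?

You will be reading peaks in a reacted mixture, where products can hide under a starting material's signal. Tubulin blots have a comparable trap, in which a modified protein running between the tubulins gets counted with them. In transglutaminase-treated milk, whey peaks can grow despite monomer loss, probably from co-eluting cross-linked material, so they cannot establish that whey is intact.

To mislead you, however, those peaks would have to enter your decision, and yours rests on β-casein. HPLC remains useful for following casein conversion. Send the samples as planned, and accept the lot if the treated β-casein area is at most 75% of the control's.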